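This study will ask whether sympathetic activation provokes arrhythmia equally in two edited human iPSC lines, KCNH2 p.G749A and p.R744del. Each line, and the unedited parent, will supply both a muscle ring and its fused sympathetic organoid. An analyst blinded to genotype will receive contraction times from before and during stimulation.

Each variant is present in both nerve and muscle, a combination in which isoprenaline misses irregularity that nicotine under atropine provokes. All three genotypes will therefore undergo separate challenges with 30 µM nicotine under 100 nM atropine and with 1 µM isoprenaline. The endpoint will be the change from baseline in interbeat-interval standard deviation, compared across genotypes. Organoid-free rings of each mutant will also receive nicotine under atropine, with direct drug action suspected only if their own baseline irregularity is exceeded. Neither variant will be classed as insensitive to sympathetic triggering from isoprenaline data alone.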